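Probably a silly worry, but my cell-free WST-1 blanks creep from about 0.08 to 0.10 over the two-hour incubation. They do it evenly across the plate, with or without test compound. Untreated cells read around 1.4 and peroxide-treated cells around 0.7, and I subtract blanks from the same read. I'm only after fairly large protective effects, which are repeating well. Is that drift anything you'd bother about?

No, I wouldn't bother about it. WST-1 undergoes a little spontaneous reduction in culture medium, and a rise of 0.02 over two hours is ordinary background. It is only about 3% of the gap between your untreated and peroxide-treated cells, and subtracting blanks from the same read already removes it. Because it is the same with and without compound, you also have good evidence that your compounds aren't reducing the dye directly, which is the main concern with antioxidants.

Keep the incubation time consistent, protect the plate from light and carry on with your experiments.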